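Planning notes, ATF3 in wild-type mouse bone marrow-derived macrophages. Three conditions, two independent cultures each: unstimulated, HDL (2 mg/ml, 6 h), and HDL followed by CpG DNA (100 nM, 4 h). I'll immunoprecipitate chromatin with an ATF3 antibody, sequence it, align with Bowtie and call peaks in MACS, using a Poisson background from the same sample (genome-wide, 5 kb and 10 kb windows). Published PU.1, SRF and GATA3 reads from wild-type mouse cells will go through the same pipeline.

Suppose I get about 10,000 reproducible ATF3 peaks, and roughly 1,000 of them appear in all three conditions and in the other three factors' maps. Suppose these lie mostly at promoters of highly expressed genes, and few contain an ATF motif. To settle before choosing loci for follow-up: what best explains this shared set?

Suppose follow-up on these loci fails because removing ATF3 leaves their ChIP signal intact, even though the replicates agreed and the peaks were significant. Working backwards, the untested step is the assumption that DNA was recovered because ATF3 was on it. Highly active promoters are open, fragment readily and are crowded with crosslinked proteins, so they can be recovered preferentially with almost any antibody or bead. Replicates reproduce this bias. The Poisson background cannot remove it, because a nonspecific pile-up a few hundred bases wide stands above a 5 or 10 kb window just as a real site does.

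To explain the set, this bias need only give a severalfold enrichment at the most active promoters, which is entirely plausible. It also predicts everything observed: high expression, few motifs, persistence across treatments and recurrence with unrelated antibodies. GATA3 is especially telling, since it is not a characteristic macrophage factor and its map probably comes from another cell type, sharing mainly housekeeping promoters.

The alternative is that ATF3 is tethered to these promoters through other proteins, which would also explain the missing motifs. That may hold at some loci, but explaining most of them would require four unrelated factors to be recruited to the same places regardless of cellular context. One shared technical bias is more economical.

The shared 1,000 peaks are therefore best explained as nonspecific enrichment of highly active chromatin, and should be set aside for now. The decisive control is the same ChIP in Atf3-knockout macrophages under matched conditions, where artefacts will persist and true sites will disappear. Input and IgG help, but can miss antibody-dependent background. Follow-up should favour motif-containing, treatment-responsive peaks among the other 9,000, confirmed by loss of signal in the knockout.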